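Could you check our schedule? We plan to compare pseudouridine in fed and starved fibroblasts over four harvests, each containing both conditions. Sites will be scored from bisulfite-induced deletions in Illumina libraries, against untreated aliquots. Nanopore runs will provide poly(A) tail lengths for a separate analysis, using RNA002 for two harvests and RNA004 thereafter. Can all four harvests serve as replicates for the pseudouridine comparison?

Harvest-to-harvest variation is the natural concern, but having both conditions in each lets you account for it.

Changing platforms midway can matter when the evidence is an error that the newer platform makes less often. RNA004 can largely lose the U-to-C miscall that marks pseudouridine on RNA002, so later samples could appear less modified. Reports differ, and anyone scoring those miscalls should check them on synthetic standards.

That problem needs nanopore basecalls to enter the modification score, and none enter yours. Your deletions arise when reverse transcriptase skips a chemical adduct, whichever flow cell the other aliquot goes through.

Keep the schedule and use all four harvests. Score deletions against the untreated aliquots as usual, then compare fed with starved cells, treating harvest as a blocking factor.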